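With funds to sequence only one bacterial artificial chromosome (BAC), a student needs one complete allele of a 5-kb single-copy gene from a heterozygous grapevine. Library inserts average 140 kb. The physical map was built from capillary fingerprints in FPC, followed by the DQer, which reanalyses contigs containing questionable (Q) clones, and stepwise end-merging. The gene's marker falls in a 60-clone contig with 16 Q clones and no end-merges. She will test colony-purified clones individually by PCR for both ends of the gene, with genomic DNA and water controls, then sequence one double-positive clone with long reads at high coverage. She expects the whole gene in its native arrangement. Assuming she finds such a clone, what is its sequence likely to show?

The figure that catches the eye is 16 Q clones out of 60, so it is worth asking what could produce it. A Q score means that a clone's bands fit the contig's consensus poorly. In a heterozygous grapevine, fingerprinting detects allelic differences as well as overlaps, so intact clones from two haplotypes can be placed together and still disagree. Mixed wells, poor fingerprints or a false join could also contribute. End-merging cannot be responsible here, and the DQer only changes how clones are grouped.

Would any of these affect her sequence? A false join would mislead her about neighbouring clones, but she is choosing by direct PCR for a single-copy gene. A mixed well could supply the two ends from different BACs, but colony purification removes that possibility, and the water control checks for contaminated reagents. Allelic differences at the primer sites might make her miss one haplotype, but she needs only one. Since each BAC ordinarily carries a fragment of one chromosome, its sequence will not blend alleles even if the map does.

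Cloning itself can join unrelated fragments or allow deletions. However, a chimeric junction elsewhere in a 140-kb insert would leave the gene untouched, while a junction or insert end within the gene would almost always remove one PCR target. An internal rearrangement could pass her screen, but it would have to fall within those 5 kb and spare both ends. That is a remote risk in a low-copy vector, and so small a change would alter too few bands to explain the Q scores. Finally, long reads can span the whole gene and its flanks, leaving little room for misassembly.

Her clone is therefore likely to show one complete allele in its native arrangement, with flanking sequence from the same haplotype. She should go ahead as planned.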